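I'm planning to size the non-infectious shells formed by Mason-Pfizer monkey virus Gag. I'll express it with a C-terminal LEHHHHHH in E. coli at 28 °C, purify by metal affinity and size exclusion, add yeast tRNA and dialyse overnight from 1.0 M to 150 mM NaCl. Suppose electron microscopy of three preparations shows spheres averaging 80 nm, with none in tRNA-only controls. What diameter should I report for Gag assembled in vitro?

The measurement is useful if the spheres are Gag shells and their size reflects normal Gag packing. Their absence from tRNA-only samples argues against RNA or buffer artefacts, and roughly 80 nm is a reasonable size for an immature Mason-Pfizer monkey virus shell.

One concern is that LEHHHHHH could disturb folding or self-association. To alter the diameter appreciably, it would have to change the curvature of the lattice, which is set mainly by the capsid domains and the adjoining region. These eight residues sit at the far end of Gag, beyond nucleocapsid and p4, well away from those contacts. Serious interference would most likely give poor assembly, irregular aggregates or abnormal shapes. Reproducible spheres of the expected scale make a substantial tag effect unlikely.

A second possibility is that shells formed inside E. coli and survived purification, since this Gag can assemble in bacteria. They would have to make up much of the counted population after clarification, high salt, metal affinity and size exclusion. Intact shells should elute at or near the void volume, so collecting the later, soluble Gag peak makes this unlikely. A grid of the material before dialysis would confirm it directly.

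Finally, negative staining, if used, can flatten shells and shift their apparent width. This could matter in a close comparison with cryo-electron microscopy, but it calls for stating the method, with no basis for applying a numerical correction.

The diameter to report is therefore approximately 80 nm, with the measured spread and number of particles. It should be described as the mean outer diameter of spherical particles assembled in vitro from C-terminally His-tagged Gag with yeast tRNA at 150 mM NaCl, across three preparations, with the microscopy method specified.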